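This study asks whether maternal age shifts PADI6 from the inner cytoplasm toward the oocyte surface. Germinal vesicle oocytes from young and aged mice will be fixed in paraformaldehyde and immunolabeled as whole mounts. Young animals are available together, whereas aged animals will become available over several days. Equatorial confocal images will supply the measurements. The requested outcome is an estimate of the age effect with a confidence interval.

The estimate will include only oocytes stained directly after fixation and permeabilization, with one hour of primary antibody at room temperature. Collections will not be stockpiled. An overnight wait, in buffer or antibody, can create an artificial PADI6 rim that would masquerade as an age effect.

We will average cortical-to-interior intensity ratios within each mouse, excluding nuclei, and report the difference between ages with its 95% confidence interval. Because the artifact is inconsistently reported across laboratories, we will split one collection between immediate and next-day staining to check whether waiting raises our ratios.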